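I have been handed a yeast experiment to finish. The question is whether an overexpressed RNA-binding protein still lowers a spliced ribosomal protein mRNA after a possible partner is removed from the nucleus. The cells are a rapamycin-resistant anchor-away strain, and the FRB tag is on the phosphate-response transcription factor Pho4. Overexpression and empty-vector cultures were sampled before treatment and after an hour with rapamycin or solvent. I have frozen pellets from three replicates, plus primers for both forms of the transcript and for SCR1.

Anchor-away with a spliced mRNA readout makes me pause. When the anchored protein is an export factor such as Mex67, transcripts stay in the nucleus, where the exosome can degrade them. The empty-vector signal may then fall so far that additional repression is invisible. In that setting I would delete RRP6 and harvest while the control still had plenty of spliced RNA.

The tag here is on Pho4, however. Removing this transcription factor does not block mRNA export, so there is no trapped pool to protect. Deleting RRP6 would only disturb RNA processing and slow growth. I will use the pellets I have and make the ordinary comparison.

1. I will confirm from the strain's validation records that rapamycin removes Pho4 from the nucleus, and check this myself if they are missing.

2. I will extract all the RNA together, treat it with DNase and include controls without reverse transcriptase.

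3. I will measure spliced and unspliced RNA separately against SCR1, using dilution curves to stay within the quantitative range. Their ratio alone will not measure splicing, because decay affects both.

4. For each replicate, I will calculate 1 − S(overexpression)/S(empty vector), with S being normalised spliced RNA from the same treatment and time.

5. I will compare repression under rapamycin with that under solvent and at baseline. The protein was acting before treatment, so any recovery needs time to appear. I will check the transcript's half-life h, since roughly 2^(−t/h) of the earlier pool remains at time t.

Reports of depletion under export arrest are mixed across labs, and anyone applying that idea should check their own control levels. I will look at mine as a matter of routine. Provided they allow a severalfold drop to be measured, I can report the repression values and their spread as they stand.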